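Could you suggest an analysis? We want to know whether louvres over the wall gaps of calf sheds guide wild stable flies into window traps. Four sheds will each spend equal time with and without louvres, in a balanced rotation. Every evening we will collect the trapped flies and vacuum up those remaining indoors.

Differences between sheds would be most people's concern, but your rotation handles those.

What I notice is that your treatment could change the total you'd naturally use for scaling. Unless the signal follows that total proportionally, small totals produce big scores. Protein interaction screens suffer from this: dividing by expression controls can overcorrect, making poorly expressed non-binders look like hits.

If louvres let fewer flies in, a dwindling indoor count could raise the percentage trapped and mimic guidance. Eave baffles can inflate trap shares in mosquito huts, though reports conflict, so treat this as a possibility to check in flies.

Analyse trap, indoor and total counts separately, obtaining louvred-to-open ratios with confidence intervals and allowing for shed and date. Guidance is plausible if traps gain and totals hold. If only the indoor count drops, say exactly that, and claim no increase in capture.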